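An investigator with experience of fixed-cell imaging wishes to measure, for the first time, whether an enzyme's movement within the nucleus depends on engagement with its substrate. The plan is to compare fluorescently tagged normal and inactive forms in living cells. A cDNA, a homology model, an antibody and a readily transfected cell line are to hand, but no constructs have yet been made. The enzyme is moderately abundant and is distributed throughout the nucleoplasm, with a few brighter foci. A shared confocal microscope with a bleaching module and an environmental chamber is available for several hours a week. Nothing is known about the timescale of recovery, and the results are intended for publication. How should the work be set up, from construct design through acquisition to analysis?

The best approach is fluorescence recovery after photobleaching (FRAP) on three forms: wild type, a catalytic mutant and a substrate-binding mutant. The third matters because an inactive enzyme may still bind, or even trap, its substrate.

- Choose conserved residues using the homology model and published relatives, avoiding the structural core. If affordable, make two independent binding mutants. Fuse monomeric EGFP through a flexible linker, testing both termini on wild type first. Include nuclear EGFP as a freely diffusing control.
- Use the antibody to compare size, abundance and localisation with the endogenous enzyme, and confirm activity and binding biochemically, even for published substitutions. Check by co-immunoprecipitation that each mutant retains any known nuclear partners. A well-folded mutant can also lose contact with a slow-moving partner, which speeds recovery and falsely implicates the substrate. Dim, transiently transfected cells suit pilots, but stable lines near endogenous levels are better for publication, because excess protein saturates binding sites. Deplete the endogenous enzyme if it competes or oligomerises with the fusion.
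- Image in glass-bottomed dishes at 37 °C with 5% CO2, warming the chamber for an hour. With a 63x objective, collect 20 prebleach frames, then bleach a 2 µm spot at full power, ideally in under 100 ms. Record a cropped field at low power every 30 to 50 ms for 30 seconds.
- Use the first session to find the timescale, aiming for about ten frames before half recovery and a clear plateau. Then keep settings constant, and measure foci and nucleoplasm separately. Collect 15 to 20 cells per construct on each of at least three days, interleaving constructs.
- Subtract background, divide by whole-nucleus intensity to correct for lost fluorescence, and normalise to prebleach values, for example in easyFRAP. Report curves, half-times and mobile fractions, using independent experiments as replicates. Plot half-time against brightness to expose expression artefacts.

Provided partner binding is intact, faster recovery of the binding mutant would support substrate engagement slowing the enzyme, while slower recovery of the catalytic mutant would suggest trapping. Removing or inducing the substrate strengthens either conclusion. If only one of two verified binding-dead mutants recovers faster, suspect an additional defect in that one. Before quoting residence times, compare two spot sizes: if recovery changes, diffusion contributes and must be modelled. If recovery is too fast to resolve, fluorescence correlation spectroscopy is the better method.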